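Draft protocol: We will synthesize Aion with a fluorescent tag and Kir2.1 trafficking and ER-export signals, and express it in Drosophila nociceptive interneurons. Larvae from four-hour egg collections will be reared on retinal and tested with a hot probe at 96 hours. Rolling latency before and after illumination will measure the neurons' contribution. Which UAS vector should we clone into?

Comments: The insert already boosts membrane delivery, and a strong vector would add high production. Together these can perturb cells before any trigger, perhaps through leak or overload. Here an already impaired "before" response would make the interneurons seem less important than they are, even if light had a significant effect. Opsins differ in this, so follow what is known for each.

1. Clone Aion into 5xUAS pUAST-attB. That level suffices in these neurons, whereas 20xUAS can impair the baseline. If you substitute KCR1, start with its validated 20xUAS lines.
2. Compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls.
3. If they differ, exclude stray light, apply 595 nm closing light and retest. If they still differ, lower expression.
4. Confirm inhibition after about 5 seconds of 460 nm light at 8 mW/cm², and recovery after closing.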